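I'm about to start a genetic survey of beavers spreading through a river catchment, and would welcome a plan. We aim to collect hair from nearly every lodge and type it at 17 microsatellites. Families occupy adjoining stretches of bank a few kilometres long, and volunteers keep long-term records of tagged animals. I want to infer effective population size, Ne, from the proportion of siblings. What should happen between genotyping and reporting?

Give most attention to the distance within which you remove relatives. Oversampled families bias Ne downward, so removing kin along a whole tributary sounds sensible. However, in densely sampled wolves typed at few microsatellites, widening removal from 10 to 25 km lowers the estimate by roughly 40%. Whether that carries over to territories as small as yours is unsettled, so treat distance as a choice that could matter.

1. Give each beaver one record and a location, and group the records into five-year cohorts.

2. Simulate families from your allele frequencies and select a relatedness cutoff for first-degree kin. Begin with 0.45.

3. Remove one member of each qualifying pair sampled within about one home range. Use your own few kilometres of bank, since the starting distance of 10 to 15 km belongs to wolves.

4. Run COLONY with full likelihood and monogamy, which is a reasonable model for pair-living beavers.

5. Repeat from the full data with a wide distance, such as three home ranges. A wolf-like response would be a lower Ne.

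6. Randomly reduce the narrowly pruned dataset to the size of the widely pruned one several times, estimating Ne each time. A similar decline points to sample size, and you should retain more animals or add markers. A smaller decline means that the identity of the removed animals matters, and pruning should stay local.

7. Calculate a benchmark from the volunteers' records: Ne = (kN − 1)/(k − 1 + V/k). N is the number of territorial adults, and k and V are the mean and variance of the lifetime number of offspring that establish territories. This comparison exposes a low estimate whatever its cause.

Build your report around the estimate from step 4, with the wide, randomly thinned and demographic values beside it.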